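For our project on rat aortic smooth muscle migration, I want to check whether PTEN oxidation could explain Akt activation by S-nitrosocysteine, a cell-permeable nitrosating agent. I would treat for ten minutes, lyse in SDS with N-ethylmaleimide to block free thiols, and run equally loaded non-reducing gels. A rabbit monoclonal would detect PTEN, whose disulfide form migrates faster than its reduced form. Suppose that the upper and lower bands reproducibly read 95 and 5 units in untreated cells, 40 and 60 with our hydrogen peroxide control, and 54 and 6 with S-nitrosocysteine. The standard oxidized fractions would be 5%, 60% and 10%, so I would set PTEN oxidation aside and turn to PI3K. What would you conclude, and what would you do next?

Before taking fractions, add up each pair of bands. Untreated cells give 100 units, peroxide gives 100, and S-nitrosocysteine gives only 60. Your 10% therefore describes the PTEN you recovered in those positions. The lower band has barely moved, while about 40 units have left the upper band without being accounted for.

Uneven loading is a poor explanation, since the lanes are equally loaded and the loss is reproducible. Generally weak detection of the disulfide form also fails, because peroxide converts most of the protein without losing signal. Degradation or release from the cells is possible, although 40% in ten minutes would be fast for a protein I know to be fairly stable. More plausibly, PTEN has formed disulfides with other proteins and moved up the gel, or carries a modification that hinders your monoclonal. If all the missing material were oxidized, the true fraction would be about 46%. That is a possibility to test, not a measurement.

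The remaining upper band is not necessarily active either. S-nitrosylation adds too little mass to resolve, and need not close the loop that speeds migration. Blocking free thiols does not make it visible. Your peroxide control shows that the assay detects the intramolecular disulfide, but says nothing about these other products.

Would turning to PI3K settle things anyway? Probably not, because PTEN inhibition raises Akt activity only while PI3K supplies lipid. A PI3K inhibitor could abolish the response under either explanation.

I am confident that you can conclude only that little of the usual fast-migrating form accumulates, so keep PTEN as a candidate. Next, run the same lysates with and without DTT, blotting the whole lane, including the top. Recovery towards 100 units would indicate a reversible thiol modification hiding PTEN, whereas a persistent deficit would point towards protein loss or an irreversible change. Alongside that, test fresh, light-protected samples for S-nitrosylated PTEN by biotin switch, with an ascorbate-free control, before moving the project to PI3K.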